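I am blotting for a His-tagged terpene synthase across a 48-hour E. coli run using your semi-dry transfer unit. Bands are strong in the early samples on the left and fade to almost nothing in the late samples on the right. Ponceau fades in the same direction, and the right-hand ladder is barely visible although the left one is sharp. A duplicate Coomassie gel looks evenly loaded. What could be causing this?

This is almost certainly uneven transfer. The ladder fades along with your samples while the Coomassie gel is even, so the blot cannot yet tell you whether the synthase declines.

Poor contact on the right is likeliest, from trapped air, dry paper or an uneven stack. Equilibrate the gel in transfer buffer for 10 to 15 minutes, use fully soaked papers cut to size, and roll out each layer. Center the stack and close the lid evenly. Next, suspect incomplete membrane wetting, particularly with PVDF, which needs about 30 seconds in methanol before buffer and must stay wet. The third possibility is a dirty or warped electrode, so rinse both plates with deionized water and inspect them and the latches.

To tell these apart, load prestained ladder across a gel, transfer with a carefully built stack, and stain the gel afterward to see what stayed behind. If it still fades, repeat with the stack rotated 180 degrees in the same plane. Weakness that stays on the same side of the unit points to the hardware, so contact us about service and use a wet tank meanwhile, typically at 100 V for an hour with cooling.

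When you rerun the samples, load the time points in mixed order and confirm even Ponceau staining before adding antibody.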